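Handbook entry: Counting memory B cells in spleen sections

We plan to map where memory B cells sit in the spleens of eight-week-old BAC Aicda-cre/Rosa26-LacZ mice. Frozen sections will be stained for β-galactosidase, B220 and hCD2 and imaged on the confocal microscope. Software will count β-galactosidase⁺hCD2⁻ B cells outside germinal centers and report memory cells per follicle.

A straight count risks scoring naive cells as memory. In young unimmunized mice of this strain, splenic transitional T2 cells already carry the label about as often as mature B cells.

1. Compare CD93⁺ T2 and mature B cell labeling by flow cytometry in about three unimmunized, age-matched mice, because results differ between labs. A Cre-negative littermate sets the threshold.
2. If T2 labeling is substantial, require independent evidence of memory, trying IgG or IgA staining first. Accept missing some real memory cells, and count only those with that second sign.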